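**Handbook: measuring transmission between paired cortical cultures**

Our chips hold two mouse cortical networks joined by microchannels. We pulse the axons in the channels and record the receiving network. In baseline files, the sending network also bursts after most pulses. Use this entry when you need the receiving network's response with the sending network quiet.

1. Add CPP and CNQX, 50 µM each, to the sending chamber, because they block excitatory synapses while leaving axons excitable. Avoid tetrodotoxin, which can eliminate most evoked responses despite counterflow, probably by seeping into the channels.
2. Keep the receiving fluid 2 mm higher to limit leakage, and allow 20 minutes for handling effects to settle.
3. Stimulate again and confirm that only the receiving network responds. Always check this, because evidence across devices is lacking and normal spontaneous firing cannot show that the channel axons work.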